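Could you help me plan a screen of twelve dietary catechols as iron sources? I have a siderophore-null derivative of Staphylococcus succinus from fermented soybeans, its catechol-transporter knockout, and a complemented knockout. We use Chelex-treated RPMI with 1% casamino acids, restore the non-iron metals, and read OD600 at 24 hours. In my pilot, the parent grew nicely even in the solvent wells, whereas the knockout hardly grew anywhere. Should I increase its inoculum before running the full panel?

The 1% casamino acids is what stands out. This hydrolysate can supply catechol-like iron carriers, and you cannot count on Chelex to remove organic ligands. Your solvent wells may already feed the parent through the transporter, hiding any benefit from your compounds. A larger knockout inoculum would not fix that. The evidence covers two staphylococcal species, and the active compound and its prevalence among suppliers are unsettled, so check your own system.

1. Wash parent and knockout cells and inoculate equally, without test compounds. Use medium with and without casamino acids, each with and without about 20 µM FeCl₃.
2. Suspect a hidden carrier if the supplement favors the parent and iron closes the gap. Confirm that complementation restores growth. A gap that survives added iron points to another defect.
3. Move the screen to unsupplemented RPMI if you can. If yield is inadequate even with iron, add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest concentration giving good iron-replete growth. This substitution is a reasoned precaution, so repeat step 1 with it.
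4. If you must keep casamino acids, reserve one lot. Titrate an iron-withholding agent until the parent stops growing unaided but a known usable catechol still rescues it. Start with 0.05–0.2% heat-inactivated horse serum and 50–200 µM norepinephrine, and titrate again for any new lot or organism.
5. Keep the medium near neutral, because acidity can let ferrous iron uptake bypass the transporter.
6. Begin screening once parent and knockout both grow poorly without ligand, both grow with excess iron, and the known catechol rescues only the parent.
7. For every strain and compound, subtract the blank-corrected OD without compound from the blank-corrected OD with it. Credit the transporter when that gain shrinks in the knockout and returns in the complemented strain.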